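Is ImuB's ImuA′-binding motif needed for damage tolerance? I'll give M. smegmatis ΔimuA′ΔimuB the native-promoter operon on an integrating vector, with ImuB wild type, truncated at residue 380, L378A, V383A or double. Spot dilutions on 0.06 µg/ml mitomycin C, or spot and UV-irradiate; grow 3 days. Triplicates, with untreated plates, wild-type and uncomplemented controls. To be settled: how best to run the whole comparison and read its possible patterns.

Let's ask what else could prevent rescue. A variant might make too little ImuB. That is unlikely for single alanine substitutions outside the polymerase-like core, but more plausible for the truncation, so we blot after damage using an epitope that every construct retains. The truncation also removes the whole downstream tail, making the point mutants our cleaner test.

We also need enough separation between controls. Other repair pathways may mask the UV phenotype, so we pilot several doses and keep plates dark to prevent photoreactivation.

Then we spot tenfold dilutions of density-matched, log-phase cultures, with both wild-type strains (parent and complemented) and an empty-vector deletion strain on every plate. We use fresh mitomycin plates and score survival against untreated spots.

If the wild-type operon rescues and normally expressed motif mutants resemble empty vector, the motif is needed. If the singles rescue but the double fails, each contact is individually dispensable but together they matter. If only the truncation fails, either the substitutions leave enough binding or the tail has another role, which a pull-down would help distinguish. If everything rescues, the intact motif is dispensable at these doses. A defect on mitomycin alone suggests lesion specificity only if UV clearly separates our controls.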